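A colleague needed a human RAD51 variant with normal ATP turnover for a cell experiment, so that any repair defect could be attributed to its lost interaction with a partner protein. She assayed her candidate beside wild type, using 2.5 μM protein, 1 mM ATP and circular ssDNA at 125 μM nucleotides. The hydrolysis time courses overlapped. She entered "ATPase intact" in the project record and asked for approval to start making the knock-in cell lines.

Human RAD51 ATPase rates pass through a maximum as ssDNA increases, and the decline beyond it can differ between proteins. At her ratio of 50 nucleotides per protomer, wild type could therefore match a candidate that has lost nearly half its turnover. The cell lines would then carry two biochemical defects, with the phenotype credited to only one.

Approval should wait for a DNA titration. Keeping protein and ATP unchanged, she should assay both proteins at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer. The key comparison is near three, which is 7.5 μM nucleotides. Masking is not established for variants generally, so her own curves must decide the matter.

A reduced peak at the wild-type position would indicate a turnover defect unlikely to come from weak binding. A peak at higher DNA would call for verifying protein concentration and measuring binding directly. Either defect would complicate the cell experiment. If the curves coincide, she should also compare Km for ATP at the optimum and test strand exchange before committing to this candidate.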